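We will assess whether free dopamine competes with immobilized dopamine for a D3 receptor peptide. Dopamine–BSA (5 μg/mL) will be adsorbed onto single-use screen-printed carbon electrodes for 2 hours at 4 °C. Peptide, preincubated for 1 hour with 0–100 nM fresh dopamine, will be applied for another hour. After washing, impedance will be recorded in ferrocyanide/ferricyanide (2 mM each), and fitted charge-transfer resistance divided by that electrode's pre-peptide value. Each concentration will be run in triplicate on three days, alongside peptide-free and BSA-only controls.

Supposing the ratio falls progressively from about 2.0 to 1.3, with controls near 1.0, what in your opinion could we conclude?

Let's follow the free dopamine first. It spends an hour with peptide and another on the electrode, where some could oxidize or adsorb to carbon and speed electron transfer. To explain our curve, that would have to cut resistance by about 35%. Peptide-free controls carried through the dopamine series would show such a drop, and they stay near 1.0. Simple loss of dopamine would weaken competition, making our nominal concentrations overestimates.

Next we follow the immobilized dopamine. It meets ferricyanide during the baseline reading, before it ever sees peptide. Their redox potentials are close at neutral pH, so some catechol could become quinone and react with albumin or, later, with the peptide, especially if that contains cysteine. We therefore cannot assume that every surface site is intact dopamine. However, every electrode gets the same exposure, so this cannot itself create the dose dependence. For a purely covalent explanation, nanomolar free dopamine would also have to oxidize and cap much of the peptide within two hours, which is less likely with fresh solutions. Comparing with electrodes spared the baseline reading would check this.

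Finally, the peptide can stay in solution, stick to albumin or carbon, or leave in the wash, perhaps taking some coating with it. BSA-only ratios near 1.0 argue against appreciable general sticking or stripping, and peptide-free ratios show that the coating survives handling. The doubling therefore needs both peptide and conjugate. Single-use electrodes exclude carryover, and each electrode's own baseline absorbs much of the printing variation.

We can reasonably conclude that free dopamine reduces peptide binding to the dopamine–BSA surface in a concentration-dependent way, as expected for competition. The peptide-dependent rise falls from 1.0 to 0.3, or about 70%, by 100 nM. We should not convert that into occupancy or a Kd, since resistance need not be linear in coverage and the midpoint depends on peptide concentration. Selectivity for dopamine would need a comparison with related compounds.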